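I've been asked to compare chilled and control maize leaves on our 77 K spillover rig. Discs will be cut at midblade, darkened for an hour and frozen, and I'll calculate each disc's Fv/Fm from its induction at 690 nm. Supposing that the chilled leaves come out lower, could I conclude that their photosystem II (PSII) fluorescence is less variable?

Disc placement is the obvious worry, but it scales Fv and Fm alike and cancels in my ratio.

More interesting is that I'm assigning a whole channel to one source, as in fecal NMR, where a broad underlying signal gets counted as metabolite. That error needs a second contributor in the window. On this rig's PSI side there is one: PSII's tail outlasts the PSI band and mimics spillover, so one detects at the Fv/Fm minimum, near 750 nm, and fits the leftover share.

But I'm reading 690 nm, where emission from frozen leaves is essentially all PSII. A reproducible drop would support the conclusion, and I'll compare the 690 nm ratios directly.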